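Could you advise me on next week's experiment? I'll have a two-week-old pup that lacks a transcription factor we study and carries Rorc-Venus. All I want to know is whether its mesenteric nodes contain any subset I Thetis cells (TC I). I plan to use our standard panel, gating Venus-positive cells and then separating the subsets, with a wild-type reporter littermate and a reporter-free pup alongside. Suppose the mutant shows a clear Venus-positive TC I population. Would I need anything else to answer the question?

No, your standard gate would be enough. Starting from Venus causes trouble when someone needs total TC I, because about 40–50% of the subset lack the signal in normal mesenteric nodes at two weeks. For that purpose I would count lineage-negative, MHC class II-high, NCAM1-positive cells irrespective of the reporter. You are asking only whether any exist, and cells that a gate overlooks cannot cancel the ones it finds.

Here is the plan.

1. Prepare and stain the three pups' nodes side by side with your existing panel.
2. Apply your usual live, singlet and lineage gates, and place the Venus boundary using the reporter-free pup.
3. Draw the subset gates on the wild-type littermate and copy them to the mutant.
4. Save the plots showing the mutant's population next to the control's.

If the population is as clear as you describe, you have your answer without redesigning anything. Write that RORγt-positive TC I are present in the mutant's mesenteric nodes.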